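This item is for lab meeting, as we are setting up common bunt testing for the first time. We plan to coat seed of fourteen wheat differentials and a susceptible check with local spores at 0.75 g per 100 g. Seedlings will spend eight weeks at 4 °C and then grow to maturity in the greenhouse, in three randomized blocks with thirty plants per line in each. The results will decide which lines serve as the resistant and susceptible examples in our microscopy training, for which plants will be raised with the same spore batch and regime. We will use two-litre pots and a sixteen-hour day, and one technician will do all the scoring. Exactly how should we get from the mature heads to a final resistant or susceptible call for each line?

The usual route is to count bunted heads and call a line resistant at 10% or below, so I want to see whether anything here would make that misleading.

Could a line look resistant because infection failed? The spore dose is generous, but 4 °C is slightly below the usual optimum, so the susceptible check must show that it worked. Could the cold regime or local spores give reactions different from those seen in the field? They could, but the training plants get the same spores and regime, so these are the reactions we need. Could clean heads hide early colonization? Yes, resistant seedlings can contain hyphae, but that is something to teach and does not invalidate the call.

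Sampling matters more. Tillers on one plant are not independent, so I conservatively count 3 × 30 = 90 units per line. At 10% incidence, the standard error is √(0.1 × 0.9/90), about three percentage points. That blurs 8% and 12%, but easily separates 2% from 60%, and we only need clear examples.

I would therefore use the standard scoring. Harvest ripe plants individually and have the technician score them under coded labels, opening or crushing florets along every head, including late tillers. Any head with at least one bunt ball counts as infected. Record infected and total heads by plant, calculate the percentage of bunted heads in each block, and average the three blocks. Call 10% or less resistant and anything higher susceptible.

Accept resistant calls only if the check is heavily bunted in every block, for which I would set 50% as the minimum beforehand. Take the training examples from lines consistently near zero or consistently high. Provided the check passes, I am confident that those extremes will repeat, though borderline lines may switch class.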